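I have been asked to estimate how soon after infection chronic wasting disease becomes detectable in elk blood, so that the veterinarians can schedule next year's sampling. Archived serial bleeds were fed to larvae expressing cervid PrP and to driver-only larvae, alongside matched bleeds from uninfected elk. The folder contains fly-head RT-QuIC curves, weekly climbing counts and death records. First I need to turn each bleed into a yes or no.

Score each bleed by climbing decline, with survival as support. Blood can sicken these flies without generating the seeding that brain does, so RT-QuIC could have me reporting that it never turns positive.

I will fit one slope of climbing performance against age per vial. A bleed is presumptively positive if PrP flies deteriorate significantly faster than with uninfected blood while driver-only flies do not. Each elk's earliest positive gives a provisional detection time. Early effects are weaker and no cutoff is validated, so I will label preceding bleeds "not detected" and seek independent confirmation.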